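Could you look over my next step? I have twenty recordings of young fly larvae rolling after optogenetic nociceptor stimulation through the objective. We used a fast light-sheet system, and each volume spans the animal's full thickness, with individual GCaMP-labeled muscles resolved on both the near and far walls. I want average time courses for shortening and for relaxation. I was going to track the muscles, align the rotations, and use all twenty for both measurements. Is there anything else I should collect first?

Go ahead with what you have. Larvae roll toward nociceptive input, which causes trouble when a shallow section captures only the illuminated wall, since that wall is usually contracting into the bend. Your volumes resolve both walls, so every roll includes muscles entering the bend and muscles leaving it. The trigger cannot select which phase you get to see, and you need no additional rolls or command neuron line on that account. Track the muscles, align each rotation between successive centerings of the ventral midline, and calculate both averages as you proposed.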